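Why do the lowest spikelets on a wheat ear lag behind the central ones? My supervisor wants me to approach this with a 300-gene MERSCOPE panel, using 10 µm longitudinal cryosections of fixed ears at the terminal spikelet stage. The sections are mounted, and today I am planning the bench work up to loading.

Transcript counts come from fluorescent spots detected against background, and wheat can supply good counts without ever looking clear. Waiting for transparency would only cost me slides.

I will therefore image DAPI-channel autofluorescence three times with identical illumination: before and after the prehybridization photobleach (3–8 hours, 70% ethanol), and on imaging day, bleaching another 3 hours if necessary. Embedded sections get just one day with proteinase K (47 °C), then 1–4 days in clearing buffer alone (37 °C). Dimmer background and crisp nuclei after DAPI/PolyT staining mean I load. Lacking an established threshold, I will calibrate against my early runs.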